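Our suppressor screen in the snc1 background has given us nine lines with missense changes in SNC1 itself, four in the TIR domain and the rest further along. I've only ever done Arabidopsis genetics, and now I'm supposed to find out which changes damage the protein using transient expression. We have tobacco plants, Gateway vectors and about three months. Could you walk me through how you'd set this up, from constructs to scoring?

I'd put each change into full-length snc1, keeping its activating E552K mutation, and look for loss of cell death. Test the four TIR changes in the isolated TIR domain too, since it can expose defects that an overexpressed full-length receptor hides. No effector is needed.

1. In month one, mutagenize a genomic snc1 entry clone, sequence it, and recombine into a 35S vector with a C-terminal HA tag. Include wild-type SNC1, a P-loop mutant and GFP. Clone wild-type and mutant TIR fragments (try residues 1 to 226) the same way.
2. Meanwhile, check that the parent and the wild-type fragment each kill reliably. If death is weak in Nicotiana benthamiana, try N. tabacum.
3. Resuspend Agrobacterium GV3101 in 10 mM MES pH 5.6, 10 mM MgCl2 and 150 µM acetosyringone for two hours. Infiltrate four- to five-week-old plants with a needleless syringe, keeping them near 22°C because warmth suppresses snc1.
4. In month two, test OD600 0.4, 0.1 and 0.025, since overexpression can hide partial defects. Put the matching parent (snc1 or wild-type fragment) and GFP on every leaf, using eight leaves per variant in three independent runs.
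5. Blot spare patches at 24 to 36 hours, and score death blind from 0 to 5 on days two through six.

Reduced death with normal protein in either format indicates impaired function, while a faint band suggests instability. Variants that still kill may simply be mildly damaged, so use month three to compare ion leakage. Those lines, and any that fail only as a fragment, need genetic confirmation. Cross to snc1 and an SNC1 knockout now: a true intragenic suppressor should give a healthier F1 with the knockout than unsuppressed snc1 does.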